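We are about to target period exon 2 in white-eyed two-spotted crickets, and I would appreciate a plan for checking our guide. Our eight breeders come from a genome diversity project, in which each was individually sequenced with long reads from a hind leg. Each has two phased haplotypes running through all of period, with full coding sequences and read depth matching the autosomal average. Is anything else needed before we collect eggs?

Most people would simply compare the guide with the breeders' sequences, and here that is right. It misleads when the sequence comes only from a target-site PCR, because this strain can carry a knockout-mimicking deletion of exon 2 and beyond, whose carriers read as wild type. Your own eight animals already have two complete copies documented, so further deletion screening would add nothing.

Align the guide and PAM to all sixteen haplotypes and run your normal off-target search. If both checks pass, collect eggs, reserving uninjected siblings as controls.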